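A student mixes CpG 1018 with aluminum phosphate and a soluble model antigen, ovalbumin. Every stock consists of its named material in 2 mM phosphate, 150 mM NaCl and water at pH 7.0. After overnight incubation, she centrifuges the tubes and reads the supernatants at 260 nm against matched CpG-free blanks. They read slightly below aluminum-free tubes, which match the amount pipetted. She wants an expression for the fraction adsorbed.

Begin with a mass balance. Per unit volume, added CpG (T) ends up dissolved (S), adsorbed (B) or otherwise lost (P):

T = S + B + P.

The spectrophotometer sees only S, which in mg/mL is A260/(25.6 × path length in cm). Missing CpG therefore equals B + P.

P matters when the detergent LDAO is present. At 0.05%, it can apparently precipitate unbound CpG, even in clear saline at pH 7. That mimics adsorption to negatively charged aluminum phosphate and lowers the aluminum-free control too. Evidence for this is limited and mixed, so anyone using LDAO should compare aluminum-free recovery with and without it.

These stocks contain no detergent, and the control concentration C matches the input. We can set P = 0 and T = C, giving:

B = C − S.

Dividing by the total gives:

Bound fraction = 1 − S/C.

She should apply this ordinary formula to each replicate and report the mean and spread. A small value fits the weak binding expected between two negatively charged materials.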